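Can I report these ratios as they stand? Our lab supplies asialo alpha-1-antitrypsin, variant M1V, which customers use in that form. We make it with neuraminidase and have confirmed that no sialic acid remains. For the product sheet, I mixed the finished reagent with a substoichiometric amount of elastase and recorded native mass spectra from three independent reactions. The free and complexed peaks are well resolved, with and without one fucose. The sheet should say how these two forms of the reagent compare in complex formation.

Go ahead and report them. Divide complex intensity by free inhibitor intensity for each form, then give the fucosylated ratio over the non-fucosylated ratio, with its uncertainty. Expect a value near one.

Neuraminidase misleads when digested protein stands in for sialylated protein. Core fucose appears to favor M1V-elastase complexes through the glycan's sialylated tips, so the advantage disappears even though the fucose stays attached. Your customers, however, use the asialo protein itself. You measured exactly the material that the sheet describes, so this claim needs no untreated comparison.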